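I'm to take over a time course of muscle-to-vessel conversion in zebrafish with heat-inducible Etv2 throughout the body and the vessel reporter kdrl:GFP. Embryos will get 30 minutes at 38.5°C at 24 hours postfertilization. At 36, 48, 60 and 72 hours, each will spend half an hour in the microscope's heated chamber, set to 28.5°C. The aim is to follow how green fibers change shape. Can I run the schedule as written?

Four visits to a heated chamber, 12 hours apart, make me think about how often Etv2 gets switched on. In this line, four heat inductions at that spacing leave no reporter-positive fibers at 72 hours, although one induction does leave them. That would ruin a time course.

The chamber, though, sits at 28.5°C, the ordinary rearing temperature. Moving embryos there from the incubator gives them no heat shock. Their only induction is the one at 24 hours, which is exactly the treatment I want. Whatever lies behind the loss after repeated induction, I won't be repeating the induction.

What remains is routine imaging work. I'll stage the embryos, give the shock and return them to 28.5°C in numbered wells. At each session I'll find the same stretch of trunk and record the green cells outside native vessels, following them even when they stop looking like fibers. I expect only part of the muscle to respond.

I'll book all four microscope sessions and run the schedule unchanged.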